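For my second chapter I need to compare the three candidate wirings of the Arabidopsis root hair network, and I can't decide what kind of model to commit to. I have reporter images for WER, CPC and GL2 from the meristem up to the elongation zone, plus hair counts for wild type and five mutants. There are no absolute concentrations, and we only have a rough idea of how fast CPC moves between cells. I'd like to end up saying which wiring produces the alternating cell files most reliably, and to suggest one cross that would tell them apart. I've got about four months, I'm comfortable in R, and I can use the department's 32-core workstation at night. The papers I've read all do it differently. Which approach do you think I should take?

I'd build a small ODE model for each wiring on a ring of about 16 cells and screen random parameters. This suits relative data and lets CPC movement remain uncertain.

Nondimensionalise, include the cortical positional bias, and sample rates log-uniformly over a hundredfold range, with Hill coefficients from 1 to 4. Start any regulators expressed before patterning at their subnetwork's steady state, solved per parameter set, then add noise. Starting them near zero can cause transients that derail workable sets. Try 50,000 sets per wiring, using deSolve with compiled equations. Time 100 first.

Rank wirings by how often they reproduce your wild-type files, checking that the ranking survives wider ranges. Compare zero starts too, since their effect varies between models. Then filter on the five mutants, simulate double mutants, and choose the cross whose predictions overlap least. Reserve the last month for writing.

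Boolean models are quicker if the wirings differ purely in logic. Stochastic models are worthwhile if only hair frequencies separate them.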